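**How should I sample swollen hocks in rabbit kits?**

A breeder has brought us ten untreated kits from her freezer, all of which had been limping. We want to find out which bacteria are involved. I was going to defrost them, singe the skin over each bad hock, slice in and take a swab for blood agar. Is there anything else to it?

**Best answer:** Apply 70% alcohol before singeing, because brief heat misses bacteria under fur, and thawing lets them multiply. Let the fur dry fully, move the alcohol and wipes away, flame for 2–4 seconds, then cut with a sterile blade and swab without touching the edges.

Expect some contamination anyway. Sample a normal-looking opposite hock first, identically prepared, and be wary of organisms equally common on both sides. The supporting evidence is modest and comes from piglets, so track what proportion of your rabbit cultures are mixed.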